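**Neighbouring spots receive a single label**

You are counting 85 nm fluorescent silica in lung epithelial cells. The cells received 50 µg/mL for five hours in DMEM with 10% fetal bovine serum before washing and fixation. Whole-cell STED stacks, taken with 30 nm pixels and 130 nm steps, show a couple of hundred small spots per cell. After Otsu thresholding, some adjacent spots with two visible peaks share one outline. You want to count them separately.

**Likely cause.** Thresholding has joined close neighbours, which is routine and is corrected by watershed splitting.

Merged signals are a more serious matter after serum-free exposure. Silica can then form micrometre-sized agglomerates on membranes, even if it looked well dispersed by light scattering and centrifugation. Those saturate the detector and leave no minima to split. Your cells were exposed in 10% serum, so that cause is absent, and the small spots with distinct peaks are what a countable sample looks like. Continue with the stacks you have.

**Remedy.**

1. Deconvolve the original stacks if you have not already done so. This sharpens the dips between neighbouring peaks.

2. Apply Otsu thresholds to the particle and membrane channels. Some pairs will still share an outline, because the dip between them remains brighter than the threshold.

3. Run a watershed on the particle signal. It places a boundary along each dip and gives the two peaks their own labels.

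4. Fill the membrane outline and retain only objects lying entirely within it. Objects that cross the boundary do not count as internalised.

5. Export the number of objects and their widths for each cell, using the same processing throughout.

**Reading the result.** At about 75 nm lateral resolution, most objects from an 85 nm preparation should be single particles. For a remaining agglomerate of width w and particle diameter d, calculate w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. Present these beside the object count as approximate values, since optical blur widens small objects and bleaching can conceal faint ones. Describe the result as five-hour uptake in medium with serum.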